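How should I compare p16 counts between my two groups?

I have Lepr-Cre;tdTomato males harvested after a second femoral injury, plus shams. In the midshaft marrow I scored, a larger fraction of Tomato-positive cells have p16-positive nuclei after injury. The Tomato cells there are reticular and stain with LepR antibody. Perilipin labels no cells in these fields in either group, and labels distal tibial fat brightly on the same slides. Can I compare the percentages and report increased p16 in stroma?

Yes, go ahead with that comparison. Reporter counts become misleading when injury fills the scored marrow with adipocytes descended from Lepr-expressing cells. Those adipocytes keep Tomato, can carry most of the p16, and are easily mistaken for their stromal neighbors. Your fields contain no perilipin-positive cells, and the tibial fat shows that the stain worked. LepR staining also supports the current identity of the cells you counted, so you have no adipocyte population to separate out.

For each mouse, add up the Tomato-positive, p16-positive cells across fields and divide by all the Tomato-positive cells in those fields. Use the same anatomical region and threshold throughout, ideally with the scorer blinded and the p16 antibody checked against a negative control. Compare the groups with one value per animal, and show the difference with its confidence interval.

If the increase holds, report a higher p16-positive fraction in midshaft LepR-positive stroma. Calling those cells functionally senescent would take further evidence, such as lasting cell-cycle arrest.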